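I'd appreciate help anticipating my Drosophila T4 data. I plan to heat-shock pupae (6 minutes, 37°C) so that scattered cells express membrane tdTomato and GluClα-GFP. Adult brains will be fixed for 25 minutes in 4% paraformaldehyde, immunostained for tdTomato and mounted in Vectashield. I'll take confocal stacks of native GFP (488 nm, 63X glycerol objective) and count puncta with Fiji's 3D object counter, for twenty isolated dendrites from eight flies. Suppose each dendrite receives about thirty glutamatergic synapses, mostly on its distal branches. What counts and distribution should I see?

I'll start with what a T4 cell experiences. It warms for six minutes as a pupa, mounts a brief stress response and switches on the labels through recombination. It then has days to recover, make tagged GluClα and deliver it to synapses, so I wouldn't expect the heat shock to disturb the adult pattern. Prompt dissection and fixation give anchored receptors little opportunity to move, and GFP normally remains fluorescent after 25 minutes in paraformaldehyde, staining washes and Vectashield.

Could neighbouring synapses blur together? I'd estimate resolution at roughly 0.25 µm laterally and 0.6 to 0.8 µm axially, with the glycerol objective well matched to the mountant. Thirty synapses spread over several distal branches of an arbor roughly 10 µm across should typically be around a micrometre apart. A few close pairs will merge, particularly in depth, but halving the count would require most synapses to have an unresolved neighbour. That seems unlikely at this density.

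Could the cell make extra clusters from the tagged receptor? Some may appear in trafficking compartments, especially if expression is driven strongly. However, extra receptor doesn't itself supply new presynaptic partners or anchoring sites, so I'd mainly expect brighter existing clusters, diffuse background or signal in the cell body. It would take many bright dendritic aggregates to change the picture, and nothing here points to that. Counting within the isolated tdTomato arbor, with a sensible size threshold, should exclude most irrelevant signal.

I'd expect close to thirty puncta per dendrite, roughly twenty to thirty-five, with perhaps a slight undercount from merged or dim spots. They should be concentrated on the distal branches, where glutamatergic Mi9 input arrives, with few in the centre or at the base. The plan should give a good approximation of both synapse number and distribution.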